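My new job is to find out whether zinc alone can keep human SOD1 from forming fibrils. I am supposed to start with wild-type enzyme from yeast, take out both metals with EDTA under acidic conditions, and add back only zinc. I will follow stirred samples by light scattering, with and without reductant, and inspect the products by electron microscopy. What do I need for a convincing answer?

My first thought is to count bound zinc and call any drop in fibrils protection. But that count says nothing about cysteines. Human SOD1 stripped this way and given both zinc and copper loses most of its free cysteine labeling, and there are reports of it resisting aggregation where untreated enzyme does not. I do not know whether zinc alone does this, so I will check.

First, I will reserve untreated enzyme and some original apo-protein. I will measure both metals in these and in the zinc-loaded sample. Untreated does not mean full, since some preparations hold only around a quarter of their copper.

Second, I will incubate each at 0.5 mg/ml with 3 mM freshly dissolved 5 kDa maleimide-PEG for 3 hours at 37 °C. The buffer is 50 mM MOPS, 0.1 M NaCl and 1% SDS at pH 7. Labeled chains will run more slowly on SDS-PAGE. Buried cysteines may be missed, and a lost shift will not tell me which modification occurred.

Third, I will run all three in matched cuvettes and confirm fibrils by microscopy. At neutral pH without reductant, apo-protein forms amyloid and untreated protein does not. The result needing more work would be zinc-loaded protein staying soluble under conditions where untreated protein aggregates.

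Fourth, if that happens, I will do the decisive control. I will dialyze an aliquot through repeated changes of 0.1 M sodium acetate and 10 mM EDTA at pH 3.8, verify that zinc has gone, and repeat the gel. Then I will return it to the exact conditions where it resisted, alongside the reserved apo-protein.

If fibrils reappear with normal labeling, I will credit zinc. If they reappear with poor labeling, I will claim protection only for the modified protein. If only the reserved apo-protein forms fibrils, I will set the zinc preparation aside as lastingly changed and continue with untreated enzyme, giving its measured occupancy.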